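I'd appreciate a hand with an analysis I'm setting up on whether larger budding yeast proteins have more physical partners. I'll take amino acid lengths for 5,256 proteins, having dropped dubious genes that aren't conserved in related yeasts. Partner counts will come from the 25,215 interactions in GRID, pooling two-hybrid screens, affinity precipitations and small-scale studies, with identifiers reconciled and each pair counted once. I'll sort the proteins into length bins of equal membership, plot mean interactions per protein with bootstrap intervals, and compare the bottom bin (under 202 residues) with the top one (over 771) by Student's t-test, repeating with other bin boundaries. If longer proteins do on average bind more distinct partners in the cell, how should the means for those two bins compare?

Your pooled counts include affinity precipitations, which recover abundant proteins more readily than scarce ones, so recorded partners partly reflect expression level. For that to manufacture an advantage for long proteins, they would have to be the more abundant group. In yeast the tendency runs the other way: highly expressed proteins are shorter on average, and your bottom bin will include many ribosomal proteins. Abundance should therefore tend to narrow the gap you are looking for.

To erase that gap, the bias would have to be strong across the whole bin. But length and abundance are only loosely related, both bins span a wide range of expression, and the two-hybrid data come from proteins expressed from plasmid promoters, which makes them much less dependent on native levels. I would not expect it to change the direction of the comparison.

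So if longer proteins bind more distinct partners, **the mean for proteins over 771 residues should be higher than the mean for those under 202**. For scale, each interaction contributes to two proteins, so the overall mean is roughly 9.6 if nearly all 25,215 pairs fall within your set. The top bin should lie above that and the bottom bin probably below it. With many hundreds of proteins per bin, a moderate difference should be detectable by your t-test and visible in the bootstrap intervals, and the ordering should hold when you move the boundaries.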